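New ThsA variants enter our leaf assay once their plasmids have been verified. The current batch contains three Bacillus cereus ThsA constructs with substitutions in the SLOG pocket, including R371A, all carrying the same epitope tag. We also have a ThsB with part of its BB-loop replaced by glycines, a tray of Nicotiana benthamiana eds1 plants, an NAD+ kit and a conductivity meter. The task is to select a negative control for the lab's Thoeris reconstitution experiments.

Regard every pocket variant as a possible gain-of-function allele. Picking one simply because it should not bind the signal overlooks the SLOG domain's apparent second job of keeping the NADase quiet. R371A can kill leaves without ThsB, and other pocket changes can also increase activity.

1. Lay out producer-free patches for each variant, wild type, catalytically dead N112A, empty vector and constitutively active SARM1. Unstimulated wild type is the essential reference, since it already lowers NAD+ a little without killing.
2. Repeat the layout with the glycine-substituted ThsB and with its catalytic-glutamate mutant to test responsiveness. Unmodified ThsB will not serve, because it is silent without phage.
3. Mix Agrobacterium at OD600 0.4 for each construct and 0.8 overall, filling with empty vector to equalize bacterial load. If ThsB alone depletes NAD+ or kills, dilute it until it does neither. This may take an OD below 0.01.
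4. Harvest discs for NAD+ and immunoblots at roughly 40 hours, ahead of tissue collapse. Start ion leakage readings on day three and record death on day five or six. Appearance alone misses partial depletion.
5. Judge variants at matched protein levels, since extra enzyme also consumes more NAD+. Record "autoactive" when a variant alone removes more NAD+ than wild type alone. Record "signal-blind" only when basal activity is not elevated and active ThsB has no further effect. If NAD+ is almost undetectable, lower expression before deciding on responsiveness.
6. Build a double mutant with N112A for each autoactive variant. Both depletion and death should vanish if NADase activity is responsible.
7. Adopt N112A as the activity control and wild type plus dead ThsB as the signal control, because neither alters the sensor.

Loss of autoinhibition remains unproven, as the variants might instead respond more strongly to a plant metabolite. Testing purified protein with and without leaf extract can help distinguish the two. Rerun this procedure whenever the ortholog or host changes.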